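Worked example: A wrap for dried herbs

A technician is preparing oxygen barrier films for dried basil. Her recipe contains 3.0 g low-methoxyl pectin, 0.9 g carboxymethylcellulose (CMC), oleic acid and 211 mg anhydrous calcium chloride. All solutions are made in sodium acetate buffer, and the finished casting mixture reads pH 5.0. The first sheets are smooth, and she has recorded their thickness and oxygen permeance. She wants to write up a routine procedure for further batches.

The telling detail is that the buffered mixture reads pH 5.0 with the calcium already in it. Calcium links pectin through ionized carboxyl groups, whose share is approximately 1/(1 + 10^(3.5 − pH)). Here that share is about 97%.

In unbuffered mixtures, calcium chloride can drive the pH down to about 3.5, leaving half the groups protonated. Equimolar calcium propionate or acetate is then preferable, because it raises the pH and can reduce oxygen permeance, probably through additional crosslinking. This technician's buffer already prevents the drop. She should keep calcium chloride and proceed as follows.

1. Dissolve the pectin in 50 mL of the buffer at 80 °C, then mix in the oleic acid.
2. Dissolve the CMC in another 25 mL at 70 °C, and blend the two solutions at 75 °C.
3. Take up the 211 mg of chloride in a final 25 mL. This supplies 1.9 mmol calcium, and larger doses risk cracking.
4. Add the salt solution slowly under vigorous stirring. Continue stirring at 75 °C for 30 minutes, and let the batch reach room temperature.
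5. Record the pH to confirm that it remains near 5.
6. Pour the mixture, or use a blade set to about 1.2 mm if it flows poorly. Dry it at 40 °C for 18 hours.
7. Measure oxygen permeance on replicate sheets at the storage humidity. Multiply each value by sheet thickness so that batches can be compared fairly.

The basil will need separate protection from damp, since these films hold back little water vapor. Findings on calcium salts are also inconsistent, and pH is a likely explanation rather than a proven one. Readers can check the decision in their own system by including a few equimolar propionate sheets in step 7, although little advantage is expected in this buffer.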